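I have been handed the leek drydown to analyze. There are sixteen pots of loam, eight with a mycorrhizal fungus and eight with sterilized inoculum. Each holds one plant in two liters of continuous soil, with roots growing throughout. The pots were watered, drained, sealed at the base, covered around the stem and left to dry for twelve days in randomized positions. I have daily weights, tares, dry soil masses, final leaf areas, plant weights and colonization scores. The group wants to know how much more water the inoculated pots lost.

My first thought is to subtract the treatment means. Is there anything that would make the controls an unfair baseline?

There could be if the water had to cross root-exclusion mesh. Drying loam can lose contact with the fabric, probably by shrinking, which strands water in the controls. Hyphae that bridge the gap then get credit for flow that undivided soil would have allowed anyway. In that design, I would first dry fungus-free cores with and without mesh and compare both treatments with those baselines.

These leeks, though, have roots throughout one continuous body of soil. There is no inserted barrier, so I have nothing to calibrate. The ordinary comparison answers the question.

1. I will check the scores to confirm that inoculated roots were colonized and control roots were not.
2. I will subtract tare and dry soil mass from each starting weight, allowing for the plant, to check that both groups began similarly wet.
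3. I will plot the daily weights and look for jumps that suggest leaks or recording errors.
4. I will calculate each pot's loss as its first weight minus its last, taking one gram as one milliliter. Dividing by 2,000 mL and multiplying by 100 gives depletion in volumetric percentage points.
5. I will subtract the control mean from the inoculated mean and give a Welch 95% confidence interval, with eight pots per group as the replicates.
6. I will plot loss against leaf area, since larger plants usually use more water. I will also compare the time courses, because pots can reach the same endpoint at different speeds.

I will report the difference as the effect of inoculation on water loss from these pots, with plant sizes alongside. It includes any effect on growth and does not tell me how much water traveled through hyphae.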